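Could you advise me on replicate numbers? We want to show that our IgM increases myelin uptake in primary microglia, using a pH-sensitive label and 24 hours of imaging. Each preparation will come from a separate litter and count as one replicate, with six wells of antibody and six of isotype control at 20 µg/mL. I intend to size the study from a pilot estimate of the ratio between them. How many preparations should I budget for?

My usual concern would be wells counted as independent replicates, but you are already counting litters. Before choosing a number, though, look at what you would be estimating: the distance between two treated groups, with neither tied to an untreated state. If the reference treatment has an effect of its own, that effect recurs in every repeat. Replication then narrows the interval around a misleading value.

For you, any inhibition by the isotype would be counted as a benefit of your antibody. The pilot would promise a large effect, you would budget too few litters to detect the smaller real one, and you might obtain a convincing difference with no stimulation at all.

This is a practical risk, because control IgM can reduce 24-hour myelin uptake to below the vehicle level in primary microglia. The evidence involves only one control product, so I can't tell you how yours will behave.

Redistribute your twelve wells as four antibody, four isotype and four matched vehicle, all with cells and myelin, in both the pilot and the main study. Work out the three pairwise ratios within each preparation. Base your numbers on the scatter of log antibody/vehicle and the smallest increase you care about, treating three preparations as the minimum. That ratio's confidence interval must lie above 1 for you to claim more uptake. Report isotype/vehicle to expose any suppression, and check that you also have enough preparations for antibody/isotype, which is your test of specificity.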